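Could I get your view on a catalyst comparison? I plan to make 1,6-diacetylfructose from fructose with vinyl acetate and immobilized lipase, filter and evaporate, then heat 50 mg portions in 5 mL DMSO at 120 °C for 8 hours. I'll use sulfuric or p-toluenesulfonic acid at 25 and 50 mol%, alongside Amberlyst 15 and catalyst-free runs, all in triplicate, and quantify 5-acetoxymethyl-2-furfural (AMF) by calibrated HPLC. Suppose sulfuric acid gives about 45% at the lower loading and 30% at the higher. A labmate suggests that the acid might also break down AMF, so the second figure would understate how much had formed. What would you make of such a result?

If this comparison misled you despite tidy triplicates and good calibration, the likeliest cause would be the single sample at eight hours. It measures AMF formed minus AMF lost, and neither the catalyst-free nor the Amberlyst runs show how well AMF survives in sulfuric acid.

The most obvious loss is ester hydrolysis to 5-hydroxymethylfurfural (HMF). You have about 38 mM substrate with 9 or 19 mM acid. Each AMF formed releases two waters, and just 0.1% moisture in the DMSO adds roughly 60 mM more. That is enough water to matter over eight hours at 120 °C, and acid-promoted condensation to humins offers another route. If both loadings formed the same amount, the higher one would only need to leave a third less surviving, equivalent to an extra loss of roughly 5% per hour. That is quite plausible, especially if more acid makes AMF peak earlier and leaves it exposed for longer.

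The competing explanation is that acid diverts the starting material before it becomes AMF, for example by removing the 6-acetate. In that case, less AMF really would have formed. Both routes can end in HMF, so finding HMF in the final sample would not distinguish them.

I think your labmate is probably at least partly right, and even the 45% may be past its peak. The result shows that 25 mol% leaves more AMF at eight hours, but it does not establish that 50 mol% forms less or has a lower best yield. Before ranking catalysts, take cooled, neutralised samples at about 0.25, 0.5, 1, 2, 4 and 8 hours, measuring AMF and HMF. Also heat pure AMF at both loadings with two equivalents of water and one of acetic acid. A rise and fall, with matching loss of pure AMF, would confirm breakdown, while stable AMF would point to diversion of the precursor.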